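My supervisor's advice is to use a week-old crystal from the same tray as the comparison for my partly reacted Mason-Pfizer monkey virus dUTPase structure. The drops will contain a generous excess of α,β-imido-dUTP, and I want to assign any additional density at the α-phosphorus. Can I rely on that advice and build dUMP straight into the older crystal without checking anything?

The choice of reference is sound, but you must check that the crystal has finished reacting. For this pair, fully converted co-crystals give a dUMP pose that occupies the additional peak, which a dUMP soak does not.

To see why age is insufficient, write the younger crystal's density as qS + (1 − q)P, where S and P are the substrate and product densities. The older crystal likewise gives rS + (1 − r)P, with r its remaining substrate fraction. That equals P only when r = 0. Otherwise, a lone dUMP would be fitted to a blend, and you would carry the error into the younger structure.

Completion takes over 4 days, so a week is reasonable. However, crystals bathed in excess analogue can still contain substrate after long incubation. Since the β- and γ-phosphates report r, an omit map provides the check.

Calculate that map and pass over any crystal that retains them. Once one is clear, transfer its dUMP at occupancy 1 − q, with q set by the younger crystal's leaving group.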